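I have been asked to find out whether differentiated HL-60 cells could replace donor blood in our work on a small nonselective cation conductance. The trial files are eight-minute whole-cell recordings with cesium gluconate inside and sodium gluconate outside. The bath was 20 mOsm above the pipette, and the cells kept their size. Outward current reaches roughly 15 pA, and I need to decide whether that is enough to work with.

Eight minutes of dialysis without an anion channel blocker is what catches my eye. In neutrophils, dialysis opens swelling-activated anion channels with no swelling at all, and gluconate permeates about a sixth as well as chloride. Much of this signal could therefore be gluconate entering. HL-60 cells may differ, so I will swap bath gluconate for chloride, matching free divalents and correcting junction potentials, and look for increased outward current. Then I will remeasure in amphotericin perforated patch, or with 100 µM NPPB throughout once I know it spares our conductance.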